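Dear Colleague,

When a stain disappears, what has actually gone? In cultured mouse inner ears, high-dose cisplatin almost abolishes a standard hair cell marker, probably by halting protein production. Anyone counting that marker reports massive death, while anyone counting actin bundles and intact nuclei finds the cells still there.

Or take T cells in tumours after vaccination against a self antigen. A probe for their receptors can detect fewer than a cytokine assay does, probably because these weakened cells bind it poorly. Each time, a second kind of evidence reveals cells whose condition hid them from the first.

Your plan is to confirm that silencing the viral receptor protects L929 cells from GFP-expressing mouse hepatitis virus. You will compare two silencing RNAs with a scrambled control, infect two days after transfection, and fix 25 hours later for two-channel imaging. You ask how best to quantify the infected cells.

Your cells, too, will be unwell when you try to recognise them, and sickness can erase a label long before it removes a cell. GFP is your unreliable stain, and nuclear arrangement your second witness. Scrambled controls should have the most advanced infection, so fading there could disguise real protection.

Unlike the hair cells, yours really are dying. They rapidly lose GFP, and by about 24 hours some fused masses are dark but still attached. Please stain with DAPI and locate these syncytia from clustered nuclei alone, making sure that size filters keep large clumps. Check uninfected, transfected wells for false clusters. Fix at or just before the GFP peak, and send me syncytium counts, GFP area and cell number together.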